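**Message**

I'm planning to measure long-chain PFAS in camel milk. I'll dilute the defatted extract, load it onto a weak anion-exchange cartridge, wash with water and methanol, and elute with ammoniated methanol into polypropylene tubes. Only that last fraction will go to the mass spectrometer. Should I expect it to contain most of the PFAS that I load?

**Reply**

Discarding a wash is risky when the target can go with it, much as binning supposedly off-target gene reads undercounts some food bacteria. It requires a solvent able to release the analyte. That happens with amine-coated magnetite (Fe3O4-PSA) loaded near pH 6: plain acetone elutes long-chain PFAS in 30 seconds, so the acetone must be analysed, and a later basic eluate probably holds mere leftovers.

Your sorbent, though, is a weak anion-exchange cartridge. It retains these acids through the organic wash and lets go when ammonia neutralises its amines. So yes, expect them in the ammoniated methanol. Discard the washes and analyse the eluate as planned.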